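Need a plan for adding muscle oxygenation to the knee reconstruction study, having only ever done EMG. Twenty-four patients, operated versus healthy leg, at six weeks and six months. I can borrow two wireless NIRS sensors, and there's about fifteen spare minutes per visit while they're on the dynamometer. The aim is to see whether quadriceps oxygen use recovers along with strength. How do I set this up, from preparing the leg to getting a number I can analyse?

I'd measure desaturation rate during a standardised isometric contraction.

1. Get surgical approval for loading, especially at six weeks.
2. Shave and clean both vastus lateralis sites without abrading. Record position and ultrasound fat thickness each visit, since fat and swelling blunt readings. Millimetres of fat can matter, even in lean patients and when short and long optode spacings agree.
3. Tape on the sensors, cover against light, and record two minutes of rest.
4. At 60 degrees of flexion, record two 30-second holds per leg, two minutes apart, at 40% of that leg's maximum. Log torque.
5. Average the SmO2 slopes over roughly 5 to 15 seconds, fixing the window after piloting.
6. Fit a leg-by-visit mixed model, then relate slope changes to strength changes. Include thickness as a covariate, since thinning fat could mimic recovery.

The slope reflects both supply and use. Isolating consumption requires arterial occlusion, with surgical clearance for clot risk.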